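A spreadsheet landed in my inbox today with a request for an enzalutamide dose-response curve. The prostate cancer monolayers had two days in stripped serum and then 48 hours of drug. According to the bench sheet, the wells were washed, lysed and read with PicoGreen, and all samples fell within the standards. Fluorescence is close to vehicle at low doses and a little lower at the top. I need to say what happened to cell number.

This drug and schedule would worry me with alamarBlue, because treated cells can reduce more of that dye apiece and outshine vehicle without multiplying. These readings, though, come from PicoGreen in lysates. It fluoresces on binding double-stranded DNA, so cellular reducing activity plays no part, and I already have a suitable measure of cell number. I will subtract background, divide each value by the stripped-serum vehicle mean, and plot the replicates as usual. My summary will say that cell number changed little, with a slight dip at the highest dose.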